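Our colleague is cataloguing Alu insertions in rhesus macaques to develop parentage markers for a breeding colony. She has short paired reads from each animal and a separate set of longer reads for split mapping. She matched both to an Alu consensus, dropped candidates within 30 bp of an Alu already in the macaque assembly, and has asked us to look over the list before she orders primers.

Refilter before ordering. Alu descends from 7SL RNA, whose genes and pseudogenes can mimic insertions but are annotated separately. Remove every candidate within 200 bp of a 7SLRNA annotation.

Ordinary pairs reaching into reference Alus can also imply insertions hundreds of bases away, far beyond 30 bp. Discard calls supported only by pairs within one measured library fragment length of any reference Alu. Spare calls with long, uniquely anchored split reads, which do not depend on fragment length. Neither width is proven optimal, so check that macaque candidates no longer pile up outside the masks.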